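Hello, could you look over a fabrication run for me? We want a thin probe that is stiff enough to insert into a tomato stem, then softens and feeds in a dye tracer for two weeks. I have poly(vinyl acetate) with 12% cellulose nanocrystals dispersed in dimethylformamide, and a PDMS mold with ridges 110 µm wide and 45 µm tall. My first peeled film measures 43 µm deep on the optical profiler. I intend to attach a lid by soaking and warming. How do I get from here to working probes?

Your mold is being copied well, but expect that groove to end up only about 10–20 µm deep after soaking and bonding. The key change is to press the dried film before it leaves the mold. Embossing a flat film is no shortcut, as it picks up very little of the pattern.

1. Remake the mold with ridges about 50 µm wide. The wet composite is soft enough for adhesion to hold a wide roof against the floor, and even pressed channels can close at 100 µm in tissue.
2. Cast on the mold, cast lids on a flat slab, and vacuum-dry at 60 °C for one week.
3. **Press each film, still on its mold or slab, between PTFE sheets at 90 °C for one hour.** No pressure has been established, so find the lowest at which test pieces survive bonding. Accept slightly shallower grooves in exchange for a shape that lasts.
4. Cool and demold. If a film is brittle, soften it with water droplets, then redry it under vacuum at 60 °C for 30 minutes.
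5. Soak both layers overnight in deionized water at 20 °C, align them, and bond at 50 °C for 15 minutes.
6. Section spare probes and measure the enclosed height h and width w. Estimate the driving pressure as ΔP ≈ 12μLQ/[wh³(1 − 0.63h/w)], where μ is viscosity, L is length and Q is flow rate. This is only rough if the channel is deformed.
7. Push air through every probe under water, and keep those that bubble solely at the outlets.

These settings apply to a 15% composite, and the width guidance rests on limited animal experience. The safe width also depends on depth, lid thickness and wet stiffness. With your 12% blend, leave a few probes in stems for the full two weeks, then test their flow and section them before committing to the design.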